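Someone measuring bacteriophage uptake would naturally assume that phage recovered from acid-washed mammalian cells had been inside them. Yet phage bound to a surface sugar can stay attached through the wash. They form plaques just as internal phage do, and so inflate the uptake.

An ecologist who grinds up a fungus-farming ant to identify its surface bacteria has a similar difficulty. The extract includes nearly identical gut bacteria, which may be credited to the cuticle. Both measurements pool neighbouring compartments and report the total under one name.

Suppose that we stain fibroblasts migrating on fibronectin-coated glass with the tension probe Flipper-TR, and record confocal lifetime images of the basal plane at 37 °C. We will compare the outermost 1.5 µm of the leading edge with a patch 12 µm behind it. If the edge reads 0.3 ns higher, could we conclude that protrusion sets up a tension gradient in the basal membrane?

Here, too, one name covers two compartments. At the outline, the optical section takes in free upper membrane, much as the ant extract takes in gut. The analogy cannot give the direction of the error, but on glass, free membrane reads about 0.25 ns higher than adhered membrane. This probably explains a high-lifetime rim, 1–2 µm wide, that appears even at retracting or actin-arrested edges. The protrusion-driven gradient totals only about 0.2 ns, so our result could be largely rim, and would not establish a gradient.

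We cannot wash or dissect this neighbour away, so we separate the signals by shape. The true gradient declines roughly linearly over 10 µm or more. Bin lifetime every 0.5 µm from the edge, at both front and rear. Find where the pooled rear profile flattens, starting from a guess of 2–3 µm, and discard that width at the front too. Fit a line from there to 10–12 µm, and accept a gradient if the front still declines while the rear slope is near zero.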